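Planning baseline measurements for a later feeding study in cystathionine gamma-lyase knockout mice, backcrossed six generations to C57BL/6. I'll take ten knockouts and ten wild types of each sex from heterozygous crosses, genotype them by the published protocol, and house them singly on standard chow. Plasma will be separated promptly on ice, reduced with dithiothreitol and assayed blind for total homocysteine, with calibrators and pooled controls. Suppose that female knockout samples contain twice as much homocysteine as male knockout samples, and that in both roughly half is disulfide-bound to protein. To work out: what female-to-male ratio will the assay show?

The measured ratio depends on whether the assay recovers the same fraction of homocysteine in both sexes and adds any background. Protein binding is the first consideration, since calibrators may contain only free analyte. Dithiothreitol, added before protein removal, releases disulfide-bound homocysteine, so both pools are measured. Even incomplete release would cancel if proportionally equal: recovering only half of the bound pool gives 75% of the true value in each sex. Distortion would require reduction to fail preferentially in the more concentrated samples, which is unlikely with the usual millimolar excess of reductant.

An additive error would not cancel. These knockouts accumulate cystathionine, which is scarce in calibrators and wild-type plasma. Enzymatic cycling kits that use cystathionine as an intermediate can count it as homocysteine, and an equal background as large as the male value would turn 2:1 into 1.5:1. However, that problem belongs to a particular detection chemistry, and nothing in the plan specifies it. Chromatographic or mass spectrometric measurement after reduction distinguishes the two compounds.

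Misgenotyping could also shift a group mean, because a heterozygote would have much less homocysteine than a knockout. One such animal among ten would lower the mean by at most about 10%. Creating a twofold difference would take at least five errors, concentrated among the males. That is implausible with an established protocol, and those animals would stand out by their near-normal values. The twofold difference is in any case stipulated for these samples.

The assay should therefore show a female-to-male ratio of about 2:1. If male plasma contains one unit free and one bound, female plasma contains two free and two bound, and reduction yields totals of two and four. A homocysteine-specific method such as LC-MS/MS will preserve that ratio, with samples diluted into the calibrated range as needed.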